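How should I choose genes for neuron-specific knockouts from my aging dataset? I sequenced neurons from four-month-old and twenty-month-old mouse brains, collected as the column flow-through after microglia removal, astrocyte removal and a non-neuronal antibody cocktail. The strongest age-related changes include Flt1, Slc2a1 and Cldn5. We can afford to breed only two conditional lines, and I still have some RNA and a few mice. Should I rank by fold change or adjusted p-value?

Before ranking, establish that neurons made those transcripts. All three are abundant in brain endothelium. Your flow-through includes anything the cocktail labeled weakly, so unequal endothelial carryover between ages could produce these hits and send you breeding the wrong mice.

The cocktail gives at least 90% purity in some hands and much less in others, so check yours. Test the leftover RNA for Pecam1 and Cldn5 against Map2 and Tubb3, adding Olig2 for oligodendrocytes and Rgs5 for pericytes. Distrust candidates that track those contaminants across samples.

If endothelium is present, prepare fresh cells with 10 µL of CD31 MicroBeads added at the anti-biotin step. This fix has little evidence behind it, so process half a pilot suspension without it. Each cycle gained in Ct(Cldn5) − Ct(Map2) indicates about a halving of relative endothelial signal. CD31 beads do not target pericytes or oligodendrocytes, though for the latter you can try anti-O4 depletion before the cocktail.

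You may recover only a few tens of thousands of cells, so measure the RNA and, if it is scarce, use the same low-input protocol for both ages. Choose your knockouts from the changes that survive.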